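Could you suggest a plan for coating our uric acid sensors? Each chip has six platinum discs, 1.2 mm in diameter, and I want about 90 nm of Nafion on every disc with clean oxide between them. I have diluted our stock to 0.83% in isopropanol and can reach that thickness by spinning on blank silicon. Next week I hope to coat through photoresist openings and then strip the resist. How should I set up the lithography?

Most people would reach for 1 µm resist, since it is about ten times the film. However, your dispersion is roughly 0.3% solids by volume, so 90 nm means around 30 µm of liquid. That can bury low walls and leave a continuous skin that pulls pads off.

Start with 15–20 µm of AZ 4620, so that each disc dries in its own deep well. Support comes from just one lab's experience, so coat and strip a spare chip first, checking that all six pads remain whole and unconnected.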